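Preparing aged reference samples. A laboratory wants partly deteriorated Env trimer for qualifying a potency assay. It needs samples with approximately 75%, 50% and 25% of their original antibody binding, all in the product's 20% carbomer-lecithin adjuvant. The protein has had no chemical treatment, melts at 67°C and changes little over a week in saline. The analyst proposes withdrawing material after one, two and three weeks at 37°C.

Antibody binding to an unfixed Env trimer can vanish within three days in warm carbomer-lecithin, even when the protein is highly thermostable. Weekly withdrawals may therefore yield three indistinguishable blanks. A scale of weeks is more plausible for saponin complexes, in which about half the binding survives seven days.

Locate the useful window first. Assay the actual mixture after 0, 2, 6, 12, 24, 48 and 72 hours, reading late samples with minimal dilution. Working in the linear range, plot 100 × response / untreated starting response separately for apex and CD4-binding-site antibodies. Interpolate the times that give the three target levels, then verify freshly aged samples immediately before use, because decay may continue after withdrawal.

These references should not be described as progressively opened trimers. Both epitopes tend to disappear together, and an open-form antibody may never bind, so characterize each sample on a native gel as well. The mechanism is unknown and the evidence is narrow. Repeat the pilot whenever the antigen or adjuvant dose changes.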